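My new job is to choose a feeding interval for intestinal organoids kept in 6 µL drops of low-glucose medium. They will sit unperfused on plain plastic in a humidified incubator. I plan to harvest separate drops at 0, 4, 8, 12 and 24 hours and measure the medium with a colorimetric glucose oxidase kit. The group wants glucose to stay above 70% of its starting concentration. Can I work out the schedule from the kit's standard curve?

Tiny still drops and glucose oxidase make me pause. When an enzyme electrode sits in such a drop for hours, the hydrogen peroxide it produces can build up and inflate the glucose reading. But my drops sit on bare plastic. The enzyme only meets the medium after harvest, in the assay well, where making peroxide is the intended reaction and the standards get identical treatment. No sensor peroxide can collect during culture, so I have nothing extra to model.

That leaves the ordinary work.

1. I'll set up several drops per time point at the highest organoid load we expect to use, since those will run short first. Matching drops of medium alone will show how much evaporation concentrates the glucose.

2. At each harvest I'll take a fixed volume, avoiding cells, and freeze it in a sealed tube so that everything can go on one plate.

3. I'll make standards in glucose-free medium and dilute them exactly like the samples, checking that my small aliquots will fall within the kit's range.

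4. All wells get the same reagent, temperature and development time. After subtracting the blank, I'll divide absorbance by the slope of the standard curve and account for any dilution.

5. I'll plot concentration against time and interpolate where it crosses 70% of the time-zero value. If the crossing falls in a wide gap, I'll add harvests there. If it never crosses, daily feeding meets the target.

Organoids grow, so I'll repeat the series near the end of a passage and use the shorter answer. I'm going with the standard curve as it stands, and scheduling full medium changes comfortably ahead of the earliest crossing.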